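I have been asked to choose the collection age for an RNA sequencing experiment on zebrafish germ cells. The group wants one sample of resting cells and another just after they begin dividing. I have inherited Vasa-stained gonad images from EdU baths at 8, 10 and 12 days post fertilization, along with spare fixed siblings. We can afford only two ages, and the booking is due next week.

The natural first move is to call EdU-negative ages resting and collect again when labeling appears. But I could end up sequencing dividing cells as my resting sample. Throughout this window, immersion can miss an expanding germ cell population, even with most of the adjacent soma labeled. Poor incorporation is suspected, though unproven.

I need to choose the ages from the fixed siblings instead. I will costain Vasa and phospho-histone H3, amplify the latter with tyramide, and image whole gonads at steps no larger than 5 µm. Signal filling the nucleus counts, because insisting on metaphase or anaphase would discard prophase cells. My index is 100 × positive germ cells / total germ cells. Something like half may stain at day 10, so scarcity should not stop me, although this is no division rate.

I also need germ cell totals on alternate days from 8 to 14, remembering that they can lag by about two days. Not every lab sees the EdU problem, so I will check our images against those totals. If even day 8 shows division, I cannot offer it as a resting sample.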